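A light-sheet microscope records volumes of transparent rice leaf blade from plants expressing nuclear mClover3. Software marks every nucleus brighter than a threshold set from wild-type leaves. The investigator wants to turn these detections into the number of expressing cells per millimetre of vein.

A nucleus is detected only through the fluorescence that survives preparation. Write its signal as S = F × R × T + B, where F is live fluorescence, R the fraction retained, T optical transmission and B background. Detection above threshold H requires F > (H − B)/(R × T).

ClearSee raises T, but after inadequate fixation it can lower R. Halving R doubles the brightness required, so dim nuclei should disappear first, whatever the microscope.

We must therefore protect R, which depends on the protein. For mClover3, scrape the wet adaxial surface two or three times, then fix for three hours. For mTurquoise2, mKOκ and tdTomato, 1.5 hours is enough. Neither scraping nor overnight fixation adequately retains mNeonGreen, which requires live imaging or replacement. Fix 5 mm segments in fresh 4% formaldehyde plus 0.1% Silwet L-77 under room-temperature vacuum, cycled five times initially and every 15 minutes thereafter. Wash in PBS and clear.

R has not been quantified, and wild type cannot reveal it because F is zero. Instead, compare shallow nuclei, where scattering matters least, in live scraped, freshly fixed and cleared pieces of one positive leaf at matched settings.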